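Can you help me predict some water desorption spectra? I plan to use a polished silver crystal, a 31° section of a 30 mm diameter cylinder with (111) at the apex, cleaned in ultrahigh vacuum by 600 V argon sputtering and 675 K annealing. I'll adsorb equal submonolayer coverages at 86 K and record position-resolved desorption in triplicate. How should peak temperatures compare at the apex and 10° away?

Your two positions differ mainly in step density. The apex has wide (111) terraces, while a 10° miscut with 0.236 nm monatomic steps gives terraces about 1.3 nm wide. Water binds somewhat more strongly at step atoms, so those should stabilize the adsorbed layer.

The main question is whether hydrogen bonding hides that difference. Water binds weakly to silver, stays molecular on the clean metal and forms clusters, so much of the desorption barrier comes from breaking water–water bonds. This makes a separate high-temperature step peak, like that on platinum, unlikely. However, a change of only about 0.3 kJ/mol in the effective barrier shifts the peak by roughly 1 K, and such closely spaced steps, anchoring the clusters, could readily supply that.

A temperature gradient could imitate a shift this small, but your positions are only about 2.6 mm apart on an excellent thermal conductor, so it should be negligible. Multilayer leading edges, which should coincide at both positions, offer an easy confirmation. That separation also means your sampling width should be about a millimetre or less to avoid blurring the contrast.

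I would expect a single main peak at each position, roughly around 150–160 K depending on heating rate and coverage, with the peak 10° away slightly higher than at the apex. My rough estimate is one to a few kelvin. The two sides may differ a little if they expose the two different close-packed step types, but both should shift upward.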